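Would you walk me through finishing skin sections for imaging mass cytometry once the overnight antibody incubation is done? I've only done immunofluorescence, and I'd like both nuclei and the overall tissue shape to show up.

The finish is much like immunofluorescence, except that iridium replaces DAPI and the slide ends up dry, with no mountant or coverslip. With metal-conjugated primaries, there is no secondary step.

Wash twice for eight minutes in PBS with 0.2% Triton X-100, then twice in PBS, agitating gently because skin lifts easily. Cover the section with iridium intercalator, freshly diluted 1:400 from the 125 µM stock in PBS, for 30 minutes at room temperature in a humid chamber. Check your stock, as it also comes at 500 µM. Wash for five minutes in PBS.

For tissue shape, collagen I and pan-keratin will outline dermis and epidermis if they are already in your panel. Otherwise, counterstain now with fresh 0.0005% ruthenium tetroxide in PBS for about three minutes, trying a spare section first. It is toxic and volatile, so use a fume hood. Don't substitute silver nitrate, which can form flakes with the iridium and put false spots in your nuclear channel. A brightfield scan before ablation is a good alternative if you only need orientation.

Rinse in ultrapure water for up to five minutes to remove salts, air dry under a cover for at least 20 minutes, and store in a closed box with desiccant. Use clean plastic jars throughout, since washed glassware can carry barium and lead.

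Ask the operator to acquire iridium 191 and 193, plus the ruthenium masses if used, because ablation destroys the area.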